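Soon after a mouse heart attack, many fibroblasts contain the activation protein αSMA, yet most of them show no glow from its reporter, probably because fluorescence lags. The glowing cells are largely genuine, which makes the tool look trustworthy. But a label's accuracy where it appears says little about how much it misses.

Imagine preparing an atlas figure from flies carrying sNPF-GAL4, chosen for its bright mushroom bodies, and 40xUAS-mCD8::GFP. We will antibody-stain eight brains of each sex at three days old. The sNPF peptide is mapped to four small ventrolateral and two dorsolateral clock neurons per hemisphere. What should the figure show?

Bright mushroom bodies offer the same limited reassurance as glowing fibroblasts. Clock neurons could stay dark, and the atlas would wrongly omit them. Here the driver probably reproduces only part of the gene's regulation, so waiting isn't an established remedy.

Expect about zero labeled cells of either group per hemisphere in females, and under 0.5 of each in males. Those figures come from one line and too few flies to establish a sex difference. Fix brains about 20 hours after lights-on, identify clock cells with Timeless and PDF antibodies, and score GFP within them. Report animals, hemispheres, identified cells and positives, and caption the figure as the driver's pattern.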